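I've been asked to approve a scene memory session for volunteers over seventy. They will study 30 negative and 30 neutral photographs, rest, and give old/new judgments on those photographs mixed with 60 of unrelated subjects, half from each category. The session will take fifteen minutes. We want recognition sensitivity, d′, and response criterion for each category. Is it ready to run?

Fatigue is the first thing anyone would mention, but fifteen minutes with a rest is modest. What catches my eye is that one answer can be reached in several ways. If an irrelevant way earns marks, the group that takes it most looks most able. With near-copies of studied scenes, "new" earns credit both for spotting a change and for never recalling the original, which can make neutral scenes look better discriminated.

Our unstudied photographs, though, are unrelated and have no originals to recall. Forgetting a studied photograph produces a miss, which properly lowers sensitivity. Standard signal detection with a simple task for older people is just what old/new testing suits. I'll approve it, and calculate d′ and criterion from each category's hits and false alarms.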